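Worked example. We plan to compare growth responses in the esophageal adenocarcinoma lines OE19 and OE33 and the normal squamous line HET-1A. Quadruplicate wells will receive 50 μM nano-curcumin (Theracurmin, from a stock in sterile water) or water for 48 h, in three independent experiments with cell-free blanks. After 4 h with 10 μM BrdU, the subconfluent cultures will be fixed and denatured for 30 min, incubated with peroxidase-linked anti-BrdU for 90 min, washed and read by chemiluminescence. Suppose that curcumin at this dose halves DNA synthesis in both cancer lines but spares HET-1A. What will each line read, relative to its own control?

Curcumin is a yellow, redox-active compound that absorbs near the blue emission of luminol, so it could dim a peroxidase signal if it were present at the reading. Here, though, the treatment medium is removed, and the cells go through fixation, denaturation, a 90 min antibody incubation and washes before any substrate is added. The traces left in a thin cell layer are far too little to mimic a twofold change, and the cell-free blanks cover background from the plate. The cultures are also subconfluent, so the controls are still cycling and a fall in incorporation can be seen.

The light output therefore follows the BrdU incorporated in each well during the 4 h pulse. For each experiment, subtract the blank, average the quadruplicates and divide by the same line's water control, then summarise the three experiments. Doing this within each line removes differences in their baseline growth rates.

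With DNA synthesis per well halved in the cancer lines, **OE19 and OE33 will each read about 50% of control, and HET-1A about 100%.**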